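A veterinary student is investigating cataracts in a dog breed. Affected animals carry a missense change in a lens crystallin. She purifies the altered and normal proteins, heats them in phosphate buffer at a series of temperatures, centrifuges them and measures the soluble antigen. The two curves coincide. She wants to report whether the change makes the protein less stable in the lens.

**Do matching curves clear the variant?**

No. The lens is densely packed with protein, and crowding can expose aggregation that dilute buffer hides.

**What should she do next?**

She should heat both crystallins with and without 30% Ficoll for two hours, normalize soluble antigen to matched 4°C controls, and fit all four midpoints.

**Which result would reveal a hidden defect?**

The variant-minus-normal midpoint difference would be convincingly more negative in Ficoll. Precedent is limited, so she should titrate Ficoll and try dextran and sucrose before blaming crowding.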